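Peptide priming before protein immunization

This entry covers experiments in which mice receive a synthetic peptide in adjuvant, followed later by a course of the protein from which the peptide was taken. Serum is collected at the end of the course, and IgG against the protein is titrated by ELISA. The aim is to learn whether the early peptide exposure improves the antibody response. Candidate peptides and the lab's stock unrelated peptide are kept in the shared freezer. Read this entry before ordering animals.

The customary design compares the candidate only with an unrelated peptide, which assumes that the latter does nothing. Such a control can lower subsequent titers by around half a log, or threefold, so a useless candidate appears to work. A clean homology search and a negative assay after priming do not exclude this.

1. **Always run an adjuvant-only arm alongside both peptide arms.** This is the essential step, because it identifies which arm moved. Add a buffer arm to measure the adjuvant's effect and, where practical, a second unrelated peptide. Keep protein immunizations identical so that only priming varies.

2. **Allow about 16s²/d² mice per arm.** Here s is the standard deviation of log10 titers and d is the log difference sought. This gives roughly 80% power, and multiple comparisons require more.

3. **Estimate three contrasts by ANOVA with Tukey intervals.** For the candidate, control and adjuvant-only log means T, C and A, T − C = (T − A) + (A − C). The customary comparison therefore mixes two effects. Express each as a fold change, 10^difference.

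4. **Match the claim to the pattern.** Enhancement requires T above both A and C. T near A with a lower C indicates control suppression. Record wide intervals as unresolved. If a run lacked a peptide-free arm, report a difference only and repeat it with one.

5. **Recheck the control at the endpoint.** Assay responses to the control peptide and compare antigen-specific cytokines with the adjuvant-only arm, because an initially silent peptide can show activity after the full course.

6. **Titrate against individual peptides as well as protein.** Reactivity to the priming peptide and those overlapping it can rise with no change in total titer. Defer mechanistic work until the affected arm is known.

Support for this precaution is limited, and the frequency of suppression is unknown, so never apply a fixed correction. The concern is smaller if the stock peptide has already matched adjuvant alone through the same complete regimen.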